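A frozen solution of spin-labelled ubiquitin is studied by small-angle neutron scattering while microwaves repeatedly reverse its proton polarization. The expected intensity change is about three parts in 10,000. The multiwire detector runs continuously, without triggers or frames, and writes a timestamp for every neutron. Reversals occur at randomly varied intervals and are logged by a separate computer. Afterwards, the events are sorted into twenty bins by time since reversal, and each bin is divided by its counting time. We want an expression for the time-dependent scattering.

Write the rate in bin k as static scattering B plus a small signal s, multiplied by the detector response:

I(Q,k) = [B(Q) + s(Q,k)][1 + d(Q,k)].

Subtract the mean over bins, denoted by brackets, and drop the tiny product sd:

Z = I − ⟨I⟩ ≈ (s − ⟨s⟩) + B(d − ⟨d⟩).

The last term matters when a multiwire detector is framed in step with the cycle. Its response can then repeat with the frames, by several parts in 10,000, and summing cycles preserves that pattern. One would have to subtract the Z of an identically cycled and framed blank.

Here, however, the detector has no frames. The bins are made afterwards, from reversals whose random timing is unrelated to the readout. Any readout rhythm therefore falls equally on all bins, so d averages to ⟨d⟩ and

Z(Q,k) ≈ s(Q,k) − ⟨s(Q)⟩.

Ordinary mean subtraction is sufficient. Average radially, calculate Z, propagate the counting errors, and fit the polarization model with its own mean removed, including the polarization-dependent incoherent scattering.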